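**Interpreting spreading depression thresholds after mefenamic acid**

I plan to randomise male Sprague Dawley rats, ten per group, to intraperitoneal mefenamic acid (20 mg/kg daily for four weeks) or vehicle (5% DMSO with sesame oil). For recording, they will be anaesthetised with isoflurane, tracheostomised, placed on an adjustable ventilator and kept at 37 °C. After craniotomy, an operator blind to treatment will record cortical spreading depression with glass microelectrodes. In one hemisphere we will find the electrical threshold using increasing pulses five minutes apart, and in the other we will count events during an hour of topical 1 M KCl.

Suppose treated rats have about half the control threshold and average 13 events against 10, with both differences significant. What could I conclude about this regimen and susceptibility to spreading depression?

Both of your readouts respond to how easily cortex depolarises and recovers, which depends on perfusion, blood gases and anaesthetic depth as well as on the drug. So I would ask whether unequal physiology could produce this pattern if mefenamic acid had no effect on susceptibility.

Ventilation and temperature control remove the main sources of drift, and randomisation with a blinded operator should spread the remaining surgical and anaesthetic variation across both groups. That would add noise, whereas halving the threshold and raising the count by 30% would need a substantial, consistent imbalance. The drug itself could create one, since a month of an NSAID can injure the gut or kidneys, causing hypotension or acidosis. However, hypotension tends to prolong each event and reduce the hourly count, while acidosis generally suppresses spreading depression. These would more readily hide your result than mimic it. Arterial pressure, blood gases and isoflurane concentration are worth recording to confirm comparability, but they are unlikely to explain the difference.

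Stimulation could also affect the later measurement, but you use separate hemispheres and treat both groups alike, so this is an improbable source of bias.

You could reasonably conclude that four weeks of mefenamic acid at 20 mg/kg daily increases susceptibility to spreading depression, relative to vehicle, in isoflurane-anaesthetised male rats. The agreement between two different triggers strengthens that reading. It would not establish the mechanism, separate chronic adaptation from the effect of the last dose, or show that the drug worsens migraine in people.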